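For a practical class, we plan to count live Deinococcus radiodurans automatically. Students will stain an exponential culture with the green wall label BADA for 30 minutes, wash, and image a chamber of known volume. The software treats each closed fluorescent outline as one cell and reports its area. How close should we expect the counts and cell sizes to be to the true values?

Best answer: Your software equates a boundary with a stained boundary. Whenever a label skips the divisions between adjoining objects, they get merged, and the output shows fewer and larger objects while looking perfectly tidy.

These bacteria live as pairs and tetrads, separated internally by septa, and it happens that BADA leaves those septa essentially unstained. The reason hasn't been identified. Expect counts that are too low and areas that are too high, by about twofold for each pair read as a single cell.

A half-hour BADA pulse shows the outer wall but can't be trusted to show even an actively growing septum, so add a membrane counterstain. Have students incubate with 30 µM BADA for 15 minutes at 30 °C, add 15 µM Nile Red for another 15, and wash. Run the cell detection on the red channel alone, where all septa appear, because the weaker red signal is easily swamped in an overlay.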